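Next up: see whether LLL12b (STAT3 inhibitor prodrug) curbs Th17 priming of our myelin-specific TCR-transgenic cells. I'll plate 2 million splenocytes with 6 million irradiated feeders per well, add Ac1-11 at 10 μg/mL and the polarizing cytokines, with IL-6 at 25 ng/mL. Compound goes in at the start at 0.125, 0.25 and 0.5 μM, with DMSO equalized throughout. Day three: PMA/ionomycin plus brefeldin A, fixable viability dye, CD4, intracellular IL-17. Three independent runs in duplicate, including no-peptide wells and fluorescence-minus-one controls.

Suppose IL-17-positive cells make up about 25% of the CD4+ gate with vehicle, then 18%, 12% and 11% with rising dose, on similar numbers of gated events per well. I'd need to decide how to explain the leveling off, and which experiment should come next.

Before explaining a plateau, I should check that I have one. A simple inhibition curve heading to zero, with half-maximal effect near 0.3 μM, predicts roughly 18%, 14% and 9%. That is within about two points of my values, so the flattening rests on a single twofold step and could be modest assay variation.

If it is real, could previously committed Th17 cells supply the floor? Whole splenocytes include memory cells whose IL-17 depends less on fresh STAT3 signaling. They should be scarce in unimmunized, healthy transgenic mice, so they would need considerable preferential expansion to reach 11%. My no-peptide wells will reveal a large existing population, though not its expansion with antigen.

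Could the gate mislead me through toxicity or feeder contamination? Most irradiated lymphocytes should be dead by day three and excluded by the dye, and survivors would mainly dilute the percentages. Similar event counts also argue against major killing, provided I acquire comparable volumes without stopping at a fixed count.

I would report that LLL12b roughly halves the frequency of IL-17-positive cells, with diminishing returns at the top dose. Incomplete STAT3 suppression over three days is my likeliest explanation, and these data don't establish a STAT3-independent subset. Next I would extend the titration to about 2 μM, measuring phospho-STAT3 in CD4 cells early and late alongside IL-17, live counts and proliferation. Persistent phospho-STAT3 would point to inadequate exposure and justify redosing. If it stays suppressed while IL-17 holds near 11%, I would compare sorted naive and memory cells.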